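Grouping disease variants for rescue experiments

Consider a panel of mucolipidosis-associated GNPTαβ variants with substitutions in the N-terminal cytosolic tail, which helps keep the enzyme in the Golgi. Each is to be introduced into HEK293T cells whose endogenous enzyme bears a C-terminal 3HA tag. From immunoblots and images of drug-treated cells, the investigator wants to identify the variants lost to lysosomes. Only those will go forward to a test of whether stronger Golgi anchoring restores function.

The amount of a protein found in lysosomes depends on both its arrival and its digestion. A variant may therefore be delivered steadily and still be barely detectable there. The customary answer is to stop digestion with bafilomycin A1, but prolonged treatment can partly rescue poorly retained GNPTαβ in the Golgi. Support for this is limited to unquantified staining in one LYSET-deficient line, and it may not extend to tail variants. If it does, sorting by bafilomycin images would discard good candidates. Classification should instead follow four steps.

1. Survey untreated lysates. On long HA exposures, compare each variant with wild type at 15–20 kDa. Enriched bands there are probably products of digestion, although their site of origin remains unknown.

2. Purify lysosomes from untreated cells. A 24-hour load of dextran-coated magnetite and a 24-hour chase allow magnetic capture. Compare uncleaved precursor, mature enzyme and fragments at matched lysosome recovery. This is the most direct test of delivery.

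3. Protect the delivered protein in a second arm. Apply E64d, leupeptin and pepstatin A for 24 hours ahead of both purification and staining. This can uncover a hidden pool, though it does not do so in every cell line. Reserve the untreated material for fragment analysis.

4. Image each variant untreated, with protease inhibitors and with bafilomycin, marking both Golgi and lysosomes. Wild-type cells supply the baseline, and GNPTαβ-null cells identify background near the Golgi.

Lysosomal staining under both treatments supports delivery, and lysosomal staining under protease inhibitors outweighs Golgi staining under bafilomycin. Where neither treatment stains lysosomes, an excess of enzyme or fragments in the variant's lysosomal fraction, from either arm, is sufficient. Advance variants that meet any of these criteria to the anchoring test, and hold the remainder as unclassified.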